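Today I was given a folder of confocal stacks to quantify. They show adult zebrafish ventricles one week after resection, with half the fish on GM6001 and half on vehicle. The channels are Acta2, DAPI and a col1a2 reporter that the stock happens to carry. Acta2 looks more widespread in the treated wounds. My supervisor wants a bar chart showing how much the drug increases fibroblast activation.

I cannot build that chart from Acta2. Fibroblasts in this model activate without measurably increasing it, while the additional Acta2+ cells under GM6001 lack the col1a2 reporter. Since the evidence is limited, I will check our stacks by excluding vessels and calculating the fraction of Acta2+ cells carrying the reporter. I anticipate nearly zero.

For activation, I will count fibroblasts and request postnb and fn1a/b staining within them, with fli1a to exclude endocardium. Any Acta2 chart will be labelled "interstitial Acta2+ cells", since even "myofibroblast-like" suggests an unsupported identity.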